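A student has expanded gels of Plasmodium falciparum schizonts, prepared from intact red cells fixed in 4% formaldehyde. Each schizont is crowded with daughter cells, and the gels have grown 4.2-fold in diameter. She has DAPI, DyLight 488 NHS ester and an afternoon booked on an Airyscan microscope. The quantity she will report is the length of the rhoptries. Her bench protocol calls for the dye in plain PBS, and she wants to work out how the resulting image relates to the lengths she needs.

Begin with the source of the signal. An NHS ester couples to amines on proteins retained in the gel. In plain PBS, brightness therefore broadly follows protein density. Rhoptries are packed with protein, so they stand out from the surrounding cytoplasm, and their ends can be located directly.

That pattern falls short when a measurement depends on the red cell membrane, parasite plasma membrane or nuclear envelope. For those boundaries, the dye is diluted in 3% bovine serum albumin in PBS, and the resulting outlines can be subtracted from DAPI to separate touching nuclei. Crowded schizonts might suggest such a case, but this student is measuring rhoptries. Protein density is exactly the contrast she needs, so her protocol stands.

She should stain with 10 µg/mL dye in plain PBS for 2.5 hours in the dark, wash, re-expand in water and collect stacks. She can then trace each rhoptry from neck tip to bulb base in three dimensions. Expansion multiplies lengths by the linear factor, so the estimated original length is the traced length divided by 4.2.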